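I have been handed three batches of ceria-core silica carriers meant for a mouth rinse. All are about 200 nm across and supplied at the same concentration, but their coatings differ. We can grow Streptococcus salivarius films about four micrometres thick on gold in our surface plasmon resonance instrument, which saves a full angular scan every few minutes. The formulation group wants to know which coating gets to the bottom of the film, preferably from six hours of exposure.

Most people would rank the coatings by the rise in resonance angle, since added material raises the refractive index. But the plasmon senses only the bottom 300–400 nm, and a living film can loosen there, pulling the angle down. That fall can last around eight hours whether or not particles arrive. At six hours I could discard our best carrier.

What I need is the reflectivity at the bottom of the dip. Particles that scatter or absorb near the gold make the dip shallower, even while its angle falls. I cannot count on the waveguide feature near the total internal reflection edge, because in so thin a film it can be faint and vanish as the edge rounds. Maturation alone also rounds that edge.

So I will fit each dip locally for its angle θ and minimum reflectivity R, with no rescaling that erases depth changes. During growth, θ should climb while R rises a little and subsides. Once both plateau, I will inject and call that time t₀.

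For each replicate I will calculate ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀), subtract a particle-free control, and plot both against time. My ranking will rest on the size and speed of a sustained rise in ΔR beyond control and replicate variation. I will also plot ΔR against Δθ and look for upward movement, even if the trace heads left. If I can keep the instrument for 24–48 hours, a late angle rise above baseline would support accumulation.

Restructuring can raise R too, so I need confocal images to confirm depth. I will also fit a Fresnel model with basal and bulk layers, looking for a higher basal imaginary index, though heterogeneous films will fit poorly. The evidence for this approach comes from one species, so our timings may differ.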